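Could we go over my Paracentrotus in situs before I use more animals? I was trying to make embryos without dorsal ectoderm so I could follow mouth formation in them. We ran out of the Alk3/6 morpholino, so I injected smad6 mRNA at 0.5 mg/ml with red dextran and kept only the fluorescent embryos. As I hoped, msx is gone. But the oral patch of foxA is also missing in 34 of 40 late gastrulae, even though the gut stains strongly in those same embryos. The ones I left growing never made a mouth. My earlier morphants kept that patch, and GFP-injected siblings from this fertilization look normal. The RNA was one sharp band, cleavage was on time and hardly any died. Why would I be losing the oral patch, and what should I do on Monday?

Most likely this much Smad6 is blocking Nodal as well as BMP. The pathways use related Smads, and in Paracentrotus smad6 mRNA is BMP-selective only below roughly 0.2 mg/ml, less than half your dose. Nodal specifies oral ectoderm and also induces the BMP2/4 needed for dorsal fate, so losing it would remove oral foxA, the mouth and msx while sparing the gut. Missing msx therefore doesn't show that you got a BMP-specific block.

Your morphants argue against BMP loss being responsible, and the stained guts and healthy embryos make technical failure or toxicity unlikely. Simple delay fits poorly because no mouth ever formed.

On Monday, I'd work in this order:

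1. Reorder the Alk3/6 morpholino, since it already gives you embryos that keep the patch.

2. Stain leftover fixed embryos and controls for nodal or chordin in hatched blastulae, or goosecoid in gastrulae. These should persist after a BMP block and disappear with Nodal loss. In gastrulae, the ciliary band marker onecut/hnf6 also helps, spreading only dorsally after a BMP block but throughout the ectoderm with Nodal loss. If the oral markers remain, check oral brachyury, as the defect may be later and specific to the stomodeum.

3. Look at your survivors or photographs. A straight gut, radially arranged spicules and no flattened oral face would support Nodal loss, although markers are more decisive.

4. If oral markers are gone, use one spawning to try 0.05, 0.1, 0.15 and 0.25 mg/ml at constant injection volume. The cutoff can shift with volume and RNA quality, so check markers at every dose. Include GFP controls and siblings in 5 µM SB431542 from early cleavage as a Nodal-loss comparison. Fix hatched blastulae and late gastrulae, and grow some on. You want the lowest dose that removes msx but keeps chordin and oral foxA.

If dorsal and oral markers disappear together, return to the morpholino. While waiting, you could titrate the BMP receptor inhibitor DMH1 on spare embryos from that spawning, checking the same markers. Whichever you use, confirm that a mouth actually opens before scaling up, because keeping the foxA patch doesn't guarantee it.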